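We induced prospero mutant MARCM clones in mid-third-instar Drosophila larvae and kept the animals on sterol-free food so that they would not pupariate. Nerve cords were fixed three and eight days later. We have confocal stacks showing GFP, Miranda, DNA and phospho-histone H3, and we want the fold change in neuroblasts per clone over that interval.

Let N be the number of mutant neuroblasts in a clone. Their genotype is permanent, but GFP requires continued expression, so only a fraction f is labelled. The green count is G = fN, which gives:

G₈/G₃ = (f₈/f₃) × (N₈/N₃).

GFP therefore reports growth only if f stays constant. Here it falls: within about a week, late-induced neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. Even with N unchanged, the clone appears to regress.

It follows that N must be measured without the reporter. Search whole cords in the Miranda channel for contiguous three-dimensional clusters of supernumerary cells. Count every member, accepting nuclear Miranda and including wholly unlabelled clusters. Exclude normal neuroblasts by their solitary positions in controls matched for age and diet. Then score GFP, and report N₈/N₃ alongside f = G/N at each age.

No general value of f exists. The cluster rule also lacks validation by lineage tracing, so check that G matches N in young clones and that uninduced cords have no clusters.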